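Anyone measuring leaf metabolites would expect plain water to be an innocent addition to an extract. Yet without buffer, mild acidity converts the precursor arogenate into phenylalanine. Plants rich in the precursor therefore seem richer in phenylalanine than they are.

I also read that joining amino esters by long heating with base can scramble their stereochemistry, probably as protons come off and go back on. The mass stays the same, hiding the mixture. Each method alters what it was supposed to deliver.

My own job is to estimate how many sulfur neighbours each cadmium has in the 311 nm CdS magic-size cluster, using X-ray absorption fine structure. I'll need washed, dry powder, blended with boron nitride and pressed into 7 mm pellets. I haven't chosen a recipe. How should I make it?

Isolation is my counterpart of the extraction and the hot coupling, although the resemblance isn't chemical. If it produces bigger particles, their fully surrounded interior atoms should raise my average, and I'd picture a core more like bulk CdS than it is.

The specific fact I need is that oleate-capped clusters can partly become quantum dots on purification. I'll therefore begin with cadmium phenylacetate. Nobody has established why it helps, and other groups' results are mixed, so I'll take spectra before washing, after each wash and after drying, looking for an unmoved peak about 10 nm wide and no red tail.

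Heat alone can turn my powder into the 322 nm isomer at 50 °C. I'll vacuum-dry unheated, keep the pellets cool in storage and in the beam, and check absorption once more afterwards.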